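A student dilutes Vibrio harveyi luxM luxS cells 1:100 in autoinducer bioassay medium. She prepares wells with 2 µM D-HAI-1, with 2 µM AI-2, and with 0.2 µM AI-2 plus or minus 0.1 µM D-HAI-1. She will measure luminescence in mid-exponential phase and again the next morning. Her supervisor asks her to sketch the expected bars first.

**How should the early single-signal bars compare?**

Draw HAI-1 about a thousandfold below AI-2. Similar heights would ignore the empty receptors, which keep phosphorylating the shared relay and suppressing light.

**Will HAI-1 matter in the mixture?**

Yes. With AI-2 already reducing phosphorylation, it can roughly double the light.

**Would bright HAI-1 wells tomorrow show that it works alone?**

No. These cells still make CAI-1, which accumulates late, so count every signal present at each reading. That explanation is unconfirmed and laboratories report mixed results, so she should check a triple synthase mutant with and without CAI-1.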